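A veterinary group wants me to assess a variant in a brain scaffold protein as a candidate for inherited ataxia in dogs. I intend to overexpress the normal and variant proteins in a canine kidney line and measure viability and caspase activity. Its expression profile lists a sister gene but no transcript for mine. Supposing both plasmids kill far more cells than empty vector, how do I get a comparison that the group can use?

The answer I must avoid is "no worse than normal, so harmless." If the normal protein already kills, extra harm from the variant may be invisible. The sister gene matters too. In human HeLa cells, wild-type JIP3 is toxic in a way that depends on its paralog JIP4, and removing JIP4 exposes the persistent toxicity of R578C. I can't assume that a different pair in dog cells does the same, but I can check.

First I'll blot for the paralog with an antibody that recognizes the canine protein. If it's there, I need six groups, with vector, normal and variant each receiving either control siRNA or siRNA against the dog paralog.

I'll borrow the HeLa schedule and adjust it if delivery is poor. Cells go in at 70% confluence, and the next day they get 7.5 nM siRNA with RNAiMAX. Twenty-four hours later they get 1 µg/mL plasmid with Lipofectamine 2000, which stays on overnight. After 24 hours of recovery, I'll read viability and caspase-3/7 activity against the vector group that had the same siRNA. Parallel lysates must show that the paralog fell and that construct levels match everywhere. Otherwise, better survival might only mean less protein.

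I'll include two lower plasmid doses too. If one separates the constructs at equal expression, I'll use it, though whether that is as good as knockdown remains open.

The pattern I'm looking for is relief of the normal protein's toxicity while the variant goes on killing. If I see it and a second siRNA reproduces it, I'll keep the knockdown and tell the group that the data support a toxic gain of function. If knockdown rescues both, rescues neither or harms the vector cells, I'll withhold a classification and build an inducible line.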